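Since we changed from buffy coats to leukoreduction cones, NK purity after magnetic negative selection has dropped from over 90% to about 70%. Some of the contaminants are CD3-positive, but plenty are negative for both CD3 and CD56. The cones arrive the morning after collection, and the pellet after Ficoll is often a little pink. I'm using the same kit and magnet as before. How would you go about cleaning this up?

Your double negatives are most likely red cells and granulocytes, which separate poorly on Ficoll after overnight storage. Cones are also very concentrated, so overloading the kit could explain the T cells.

First stain the product for CD45, CD235a, CD66b, CD14 and CD19 with a viability dye. CD45-negative, CD235a-positive events are red cells, CD66b marks granulocytes, and a mixture of T cells, B cells and monocytes suggests too little reagent. Add CD16, since some double negatives may be CD56-negative NK cells.

For the next cone, ship at room temperature and process on arrival. Dilute to about 100 mL in PBS with 2 mM EDTA, split over three or four Ficoll tubes, and spin at 400 g for 30 minutes at room temperature with the brake off. Wash, then spin twice at 120 to 200 g for ten minutes to remove platelets. If the pellet is pink, use ACK for three to five minutes, provided your kit allows lysis beforehand, or add CD235a depletion.

Count all nucleated cells with acridine orange or Türk's solution, scale the reagents to that count, and stay within the magnet's capacity. Give the enriched fraction a second magnet pass or a fresh column.

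If purity is still below 90%, add CD15 or CD3 depletion according to what remains. A cone usually provides enough cells to absorb the loss.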